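When you measure electron transfer (ET) capacity in permeabilized human peripheral blood mononuclear cells (PBMCs) or platelets, adding 0.5 mM octanoylcarnitine after uncoupling may lower oxygen flux. The usual approach of adding every substrate and calling the final rate maximal would then underestimate capacity.

A drop can follow this addition in PBMCs on NADH-linked substrates plus succinate, and in platelets on pyruvate and malate. Its size, frequency and cause are not established, and drift in uncoupled respiration could contribute. Omitting the late addition costs little, so do that by default in blood cells, including patient samples.

One way to measure ET capacity is to add 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c, titrate the uncoupler CCCP, and then add 10 mM glutamate and 10 mM succinate. Report the result as capacity on those substrates. In platelets, a fuller mixture including glycerophosphate and early octanoylcarnitine gives a higher rate. If you add glycerophosphate to uncoupled platelets, titrate CCCP again, because they need more to reach their maximum.

Fatty acid oxidation can be measured in a parallel, coupled chamber. One workable order is 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c. Subtract the low-malate flux from the flux after cytochrome c. In PBMCs and platelets, ADP-stimulated rates on pyruvate and malate are comparable with and without this early addition.

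The usual late addition remains appropriate in mouse heart mitochondria, mouse brain homogenate and permeabilized HEK 293T cells, where it does not stimulate uncoupled flux on NADH-linked substrates plus succinate and is not known to inhibit it.

If your blood-cell protocol needs a late addition, split a sample between two chambers and bring both to a stable uncoupled plateau. Inject octanoylcarnitine into one and vehicle into the other, ideally repeating with a few donors. If flux drops more with octanoylcarnitine than with vehicle, use the rate before the addition. If both drop equally, check the uncoupler dose, vehicle and drift. If neither drops, keep your usual order.

For routine work in PBMCs and platelets, leave out the octanoylcarnitine addition after uncoupling, and measure fatty acid oxidation in a parallel, ADP-stimulated run.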